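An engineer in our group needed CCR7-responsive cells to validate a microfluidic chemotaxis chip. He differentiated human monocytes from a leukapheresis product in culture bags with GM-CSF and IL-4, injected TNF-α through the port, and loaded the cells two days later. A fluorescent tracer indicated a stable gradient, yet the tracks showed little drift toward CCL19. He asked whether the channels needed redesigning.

Tracks like these can arise when IL-4 remains during TNF-α maturation and holds down CCR7, the receptor for CCL19. New channels cannot fix that. He should pellet fresh immature cells and give them two or three large washes in cytokine-free RPMI, since even 1 ng/mL IL-4 inhibits. They then need 48 hours without IL-4 in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α. The benefit on a chip is uncertain, so he should run washed and unwashed cells from one donor before judging the device.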